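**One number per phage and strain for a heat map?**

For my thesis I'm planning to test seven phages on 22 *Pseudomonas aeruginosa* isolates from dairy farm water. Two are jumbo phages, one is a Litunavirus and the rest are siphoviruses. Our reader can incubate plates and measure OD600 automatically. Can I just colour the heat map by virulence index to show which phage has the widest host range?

**Best answer**

That could badly undersell your jumbos. The index stops at the onset of stationary phase in the control, and some *P. aeruginosa* jumbo phages only lyse after that. The reason for the delay is unsettled, and yours may not share it, but leave room for it.

Add 10 µL of phage, preferably purified, at 2 × 10⁸ PFU/mL to 200 µL of growing cells at OD600 0.1. Read every 15 minutes and plot this:

**Ratio = infected area over 24 hours ÷ uninfected area over 24 hours**

Count values below 0.8 as sensitive. That's a reasonable rule, although it hasn't been established as more accurate. Show speed in a second panel, using the time the cumulative ratio first goes under 0.8. Look at the raw curves too, because regrowth can mask brief lysis.

Then spot dilutions of 10⁹ PFU/mL stocks on 0.5% top agar and look for individual plaques. This picks up pairs that broth misses, particularly with Litunaviruses and siphoviruses. Give the jumbos 0.3% and extra time, watching for mucoid overgrowth. Use the 24-hour map, and mark liquid-only hits as unconfirmed.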